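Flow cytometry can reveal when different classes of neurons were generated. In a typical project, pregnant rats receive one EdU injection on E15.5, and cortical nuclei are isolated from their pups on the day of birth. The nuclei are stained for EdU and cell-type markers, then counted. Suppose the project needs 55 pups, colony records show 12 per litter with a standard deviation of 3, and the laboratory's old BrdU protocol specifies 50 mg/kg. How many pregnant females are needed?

Settle the dose first, because it affects how many pups are born. EdU is more toxic than BrdU and can damage cells in the divisions after they incorporate it. Even one injection above about 25 mg/kg can shrink a litter by term, so the colony average may promise too many pups. Injecting later in gestation is no dependable protection.

Begin at 25 mg/kg, counting the sperm-positive day as E0.5. Doses of 10 to 25 mg/kg have little effect on litter size and still mark neurons clearly.

Next, check that positive nuclei separate from an uninjected control. If they are dim, improve permeabilization and detection before giving more EdU. For companion 50 µm floating sections, permeabilize and stain for 30 minutes in PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, freshly combined in that order. Suspensions need their own optimization.

Then estimate the treated litter size as m = L × r, where L is the untreated mean and r is the fraction retained. Take r as nearly one at 25 mg/kg or less. For a higher dose, measure it in a pilot, scoring lost litters as zero.

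For roughly 95% assurance of N pups, find the smallest number of pregnant dams n satisfying n × m − 1.645 × s × √n ≥ N, where s is the standard deviation of litter size. Here five dams give a lower bound of about 49 and six give about 60, so plan for six.

Finally, order in batches. Compare the first births with colony records, and check in sections that the labeled layers suit the injection day. Small litters with bright labeling call for a move toward 10 mg/kg.

The threshold is approximate and concerns single injections in rats assessed at birth. A full litter does not prove that labeled neurons are healthy.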